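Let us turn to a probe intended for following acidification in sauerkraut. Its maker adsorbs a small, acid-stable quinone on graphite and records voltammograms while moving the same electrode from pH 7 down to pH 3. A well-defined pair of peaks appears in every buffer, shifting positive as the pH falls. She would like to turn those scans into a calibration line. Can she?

With a protein film, we would hesitate, because an electrode can irreversibly inactivate a protein at an acidity it survives in solution, apparently by distorting its fold. But her film is a small quinone, which has no fold to lose. So we proceed normally with the one electrode. Average the anodic and cathodic peak potentials in each buffer, plot that average against pH, and fit a line. For two electrons and two protons, expect about −59 mV per pH unit at 25 °C. After a routine drift check, she has her calibration.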